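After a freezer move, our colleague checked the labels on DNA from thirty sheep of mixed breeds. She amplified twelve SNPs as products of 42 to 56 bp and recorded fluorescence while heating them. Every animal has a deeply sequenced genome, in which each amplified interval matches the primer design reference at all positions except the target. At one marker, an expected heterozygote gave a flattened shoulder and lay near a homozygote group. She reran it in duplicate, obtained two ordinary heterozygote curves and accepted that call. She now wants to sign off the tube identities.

Most people would first rerun the odd well and trust a clean repeat, and here that is the right decision.

More work is needed when animals may carry unknown variants where the primers bind. A mismatch on one chromosome, including one at a primer's 5' end, can delay that allele's amplification and pull a heterozygote's curve toward the other allele's homozygote. An extra shape that persists then calls for sequencing with outside primers, and a variable primer site means replacing the assay.

Mixed breeds might suggest that risk, but these thirty genomes have all been read, and none has a variant under any of the primers. Even if two tubes had been swapped, both would contain perfectly matched templates. The clean duplicates also fit a passing fault in one well, since an inherited mismatch would still be present in the repeat.

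She should finish the identity check in the ordinary way.

1. Confirm that the blanks contain no specific product and that the samples amplified well, because contamination or weak reactions can alter curves.
2. Normalise each marker using the same windows before and after the melt for all samples, and look at the derivative curves too.
3. Assign genotypes against known controls. If a marker's two homozygotes overlap, record only whether each sample is homozygous or heterozygous.
4. Log the original odd well as a failed reaction, and keep the call from the duplicates.
5. Compare each tube's profile with the genome of the animal on its label, checking that no other animal shares that profile.
6. Retest any disagreement from a fresh aliquot. If it persists, search the other animals' profiles for a swap.

Tubes that uniquely match their labels can be signed off, and all twelve assays can stay in use for these sheep.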